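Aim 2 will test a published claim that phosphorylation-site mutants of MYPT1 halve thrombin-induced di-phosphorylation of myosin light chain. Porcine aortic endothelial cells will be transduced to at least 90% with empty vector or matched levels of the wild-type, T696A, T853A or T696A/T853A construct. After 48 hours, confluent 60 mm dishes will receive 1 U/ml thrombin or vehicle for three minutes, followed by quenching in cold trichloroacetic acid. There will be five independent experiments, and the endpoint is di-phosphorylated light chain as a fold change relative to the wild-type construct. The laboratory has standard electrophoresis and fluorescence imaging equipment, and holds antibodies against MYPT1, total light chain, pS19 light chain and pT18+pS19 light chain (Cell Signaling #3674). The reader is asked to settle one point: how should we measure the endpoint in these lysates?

The endpoint is a relative change in one phosphorylated species, and you hold an antibody directed against that species, so a quantitative immunoblot is the natural choice. The strongest reason to use urea-glycerol or Phos-tag gels instead would be a need to know what fraction of the light chain carries zero, one or two phosphates. A halving relative to wild type does not require that, because the antibody's unknown response factor cancels between samples on the same blot.

Could the mutants change the amount of light chain and so mimic a change in phosphorylation? That is possible over 48 hours, but dividing by total light chain deals with it. Phosphate loss during harvesting should be minimal after cold trichloroacetic acid. Unequal construct expression is already controlled, and untransduced cells will hide little. If 10% of the cells responded like those carrying the wild-type construct, a true halving would read as 0.55.

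Specificity matters more, since recognition of mono-phosphorylated light chain could distort the difference. However, the antibody is directed at the doubly phosphorylated epitope, thrombin is a strong stimulus for forming it in endothelium, and nothing you describe points to cross-reaction. That possibility does not justify developing a different gel system. The pS19 antibody cannot substitute, because it does not specifically report the second phosphate.

What could readily distort a twofold difference is a nonlinear signal from strongly stimulated samples. Fluorescence detection has a wide range, but the membrane can still saturate, so run one dilution series of thrombin-treated wild-type lysate and choose a load at which both the phospho and total signals are proportional.

I am confident that ordinary SDS-PAGE with fluorescent immunoblotting is adequate here. Probe with #3674 and for total light chain, in two colours if the host species differ or on duplicate blots otherwise, with each experiment's ten samples together. Divide the di-phosphorylated signal by the total, express it relative to that experiment's thrombin-treated wild type, and analyse the log ratios across the five experiments, reporting each mutant's fold change and confidence interval against the claimed 0.5.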